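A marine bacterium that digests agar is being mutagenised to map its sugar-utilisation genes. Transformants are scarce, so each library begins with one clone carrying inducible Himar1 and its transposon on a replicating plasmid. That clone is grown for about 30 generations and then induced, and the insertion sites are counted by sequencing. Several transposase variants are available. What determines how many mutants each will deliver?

Suppose loss-free growth gives N cells. If leaky transposition removes a fraction p per generation, N(1 − p)^g remain after g generations. If induction mutagenises a fraction f, the yield is fN(1 − p)^g.

Greater activity can raise both f and p, but only the loss compounds. Therefore, choose the most active enzyme that remains stable throughout production. Try C9 for brief expansion on temperature-sensitive plasmids. Where C9 lines fail or decline, use E137K under promoter and riboswitch control, and induce more cells. Because p is unknown, check by selective passage against empty vector.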